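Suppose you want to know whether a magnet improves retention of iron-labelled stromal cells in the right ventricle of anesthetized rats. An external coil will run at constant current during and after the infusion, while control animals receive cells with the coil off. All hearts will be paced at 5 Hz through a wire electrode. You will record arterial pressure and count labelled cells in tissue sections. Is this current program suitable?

**When does leaving a magnet on spoil pacing?**

It does so when loose magnetic particles deliver the stimulus. In rats at 5 Hz, holding a quarter of the pulse current between pulses nearly eliminates capture, although particles remain. Such pacing needs brief pulses separated by long, field-free gaps.

**What triggers the beats here?**

The electrode does, so capture does not depend on the magnet moving anything.

**What should you do with the coil?**

Its only job is retention, and gaps would let cells escape. Confirm capture on arterial pressure as usual, and keep the current constant.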